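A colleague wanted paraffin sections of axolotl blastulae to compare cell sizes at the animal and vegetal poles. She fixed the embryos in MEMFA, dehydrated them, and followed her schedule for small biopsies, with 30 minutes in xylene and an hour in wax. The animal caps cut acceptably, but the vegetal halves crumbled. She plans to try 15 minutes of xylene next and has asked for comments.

Try lengthening the clearing instead. Xylene is known for making tissue brittle, but dense yolk may release alcohol slowly, so brief clearing could leave wax unable to enter. After 24 hours in 70% ethanol, give one hour each in absolute ethanol and absolute isopropanol, then **12–16 hours in pure xylene** and one hour in paraffin at 65°C. This reportedly improves sectioning of early Xenopus embryos, though the evidence is qualitative and axolotl is an extrapolation. Split some spare embryos between short and overnight clearing, and compare the fraction of intact sections.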